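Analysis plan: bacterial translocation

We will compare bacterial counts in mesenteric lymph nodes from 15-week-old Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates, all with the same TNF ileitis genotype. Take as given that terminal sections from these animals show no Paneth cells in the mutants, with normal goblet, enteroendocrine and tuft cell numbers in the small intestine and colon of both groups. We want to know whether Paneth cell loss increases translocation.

Interpretation. The genotype contrast will be read as the effect of Paneth cell ablation. That reading fails in this cross when, with age, the loss has extended to the other secretory cells of the small intestine. Here those lineages are present in normal numbers at the endpoint, in the very animals that supply the lymph nodes. What would have happened to them at a later age has no bearing on this comparison. The controls also share the disease genotype, which accounts for the Paneth cell depletion caused by ileitis itself.

Primary analysis. The mouse is the experimental unit. Counts will be expressed as colony-forming units per gram and compared on a log scale, with genotype and sex as predictors and allowance for litter and cage. Samples with no growth will be treated as below the detection limit. We will report the ratio of mutant to control with its 95% confidence interval.

Reporting. If counts are higher in mutants, we will state that Paneth cell loss increases bacterial translocation in this ileitis model.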